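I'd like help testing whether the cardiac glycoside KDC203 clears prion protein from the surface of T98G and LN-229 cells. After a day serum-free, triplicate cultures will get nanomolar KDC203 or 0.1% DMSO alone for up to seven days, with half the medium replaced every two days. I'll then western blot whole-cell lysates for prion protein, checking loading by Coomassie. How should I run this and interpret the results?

I first ask what the blot sees, which is surface and internal prion protein together. Most mature prion protein normally sits at the surface, so a large total loss would imply surface loss. However, protein that was internalized but not degraded would leave the band unchanged, so a negative blot could miss real clearance.

Next I wonder what Coomassie fails to cancel. Sodium pump inhibition can slow translation and growth, and prion protein turns over faster than bulk protein. Its band could thus fall at equal loading through general stress. That could be substantial near toxic doses after a week without serum, but should be small where cell number and viability match the controls.

I would titrate roughly 1 to 100 nM, keep DMSO at 0.1% throughout, and replenish with medium at the final drug concentration. I would harvest with time-matched controls on days 1, 3 and 7, record viability and density, and quantify all glycoforms within the linear range, alongside another short-lived membrane protein.

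I would read a selective, dose-dependent fall in healthy cells as reduced total prion protein, probably including the surface pool. To establish surface clearance itself, I would add flow cytometry of live, unpermeabilized cells detached without trypsin, or surface biotinylation.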